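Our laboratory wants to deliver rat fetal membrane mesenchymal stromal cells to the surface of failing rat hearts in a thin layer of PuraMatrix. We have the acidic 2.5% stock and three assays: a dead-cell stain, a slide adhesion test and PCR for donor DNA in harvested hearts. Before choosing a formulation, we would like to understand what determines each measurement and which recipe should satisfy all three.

Start with the stain, which records injury after mixing. Acid looks like the threat, but these cells tolerate the pH 4–5 of peptide mixed with Hanks' balanced salt solution (HBSS) for an hour. Death rises within minutes if the peptide was first neutralized with NaOH, probably because it forms compact aggregates. It also rises at 1.2% peptide or above.

Donor DNA reflects what withstands the heartbeat. Dilute gels hold poorly, and cohesion probably requires assembly to finish in place. If you neutralize and then sonicate away the aggregates, the cells survive, but expect nearly all the coat to be gone in an hour. A slide tests only resistance to gravity, so it can miss this failure.

Together these constraints call for unneutralized peptide at 0.8–1.0%, mixed just before use.

1. Sonicate the untreated stock to reduce its viscosity. Add no base.
2. Use stock volume = final volume × target concentration ÷ stock concentration. For 80 µL at 0.8%, take 26 µL.
3. Add 14 µL of 30% sucrose, giving about 10% sucrose without starting gelation.
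4. Suspend one million cells in 40 µL HBSS.
5. Expose the heart and gently pipette the two portions together. Salt starts gradual assembly, leaving at least twenty minutes of handling time.
6. Cover the target area one drop at a time.

Validate the recipe at several concentrations. Compare staining with saline controls at 10 and 60 minutes, and discard any formulation whose 20 µL drop runs during five minutes on a vertical slide. Then look for labeled cells on the heart after an hour with the chest closed, remembering that DNA alone cannot show they are alive.

The case against neutralization rests on limited evidence. Longer holding times, acid-sensitive cells, other peptides and other organs each need these checks afresh.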